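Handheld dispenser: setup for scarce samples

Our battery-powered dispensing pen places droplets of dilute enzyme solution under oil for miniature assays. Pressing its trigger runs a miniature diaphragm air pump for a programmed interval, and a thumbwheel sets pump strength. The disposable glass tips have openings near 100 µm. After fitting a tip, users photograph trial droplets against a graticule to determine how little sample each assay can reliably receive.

A minimum read off at a low thumbwheel setting may be about twice what the pen can achieve.

1. Select maximum strength and 10 ms, with no restrictor. The motor starts from rest, and a hard start probably clears the tip's capillary threshold more consistently. Weak settings need longer runs, which deliver more.
2. Measure several droplets and use V = πd³/6, because a single droplet says nothing about repeatability.
3. Cut the interval in 1–2 ms steps until blanks or erratic sizes appear, then step back. This locates the working minimum.
4. Explore longer intervals and fit a line with an intercept over the stable range, since flow starts late and long pulses can also become unstable.
5. Reduce strength if liquid jets, or for larger doses, where gentler drive makes timing more forgiving.
6. Verify with fresh droplets of the actual sample, because viscous additives such as glycerol raise the minimum.

These starting values have only a small evidence base, so repeat the steps for every tip and solution.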